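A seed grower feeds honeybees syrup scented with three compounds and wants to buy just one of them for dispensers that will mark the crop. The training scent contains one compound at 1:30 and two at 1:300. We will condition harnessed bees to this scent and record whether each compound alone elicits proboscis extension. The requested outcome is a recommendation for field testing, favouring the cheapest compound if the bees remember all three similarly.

We will test every candidate at 1:3000, tenfold below the weakest training level, before presenting 1:300 and 1:30. At the stronger levels, barely learnt compounds can still trigger extension, and a false tie could send the wrong one to the field on price alone. A pilot will confirm that this dilution avoids the ceiling and that separate bees can learn and discriminate each candidate there. We will recommend the compound whose response proportion at 1:3000 stays closest to the full scent's. Cost will decide only among candidates that remain close at that dilution.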